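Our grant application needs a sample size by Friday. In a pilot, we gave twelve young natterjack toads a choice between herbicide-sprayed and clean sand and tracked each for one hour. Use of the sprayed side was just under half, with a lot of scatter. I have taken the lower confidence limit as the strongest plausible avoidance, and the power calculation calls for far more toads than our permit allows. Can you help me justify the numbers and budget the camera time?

Budget for longer recordings before asking for more toads. That confidence limit applies only to the opening hour, when animals may be motionless or still exploring. Once they choose resting places, daily occupancy can be a quarter or less despite an even start. Your pilot cannot tell you whether that happens, and enlarging it would only measure the same hour more precisely.

First, rerun the pilot for about 24 hours per toad, with infrared lighting at night. Score a frame every 15 minutes, giving just 96 per animal.

Next, omit a narrow border strip and compute each toad's 100 × treated / (treated + clean). Plot hourly and cumulative values, confirm visits to both sides, and lengthen the run if the estimate keeps moving. The shortest adequate duration is not known.

Finally, use the full-day spread and the smallest preference that matters biologically to simulate power for a Wilcoxon signed-rank test against 50%. For Friday, provisionally request more than 16 toads, at one arena-day each, and explain that the new pilot will set the final number.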